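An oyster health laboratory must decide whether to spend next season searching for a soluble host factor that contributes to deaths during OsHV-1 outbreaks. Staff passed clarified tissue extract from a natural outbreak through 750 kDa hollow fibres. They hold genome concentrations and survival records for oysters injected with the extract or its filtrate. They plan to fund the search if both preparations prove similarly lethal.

Let feed concentration be C, injection volume V and fraction passing p. The filtrate delivers D = pCV genomes. Despite virion size, p can approach 0.05 at 750 kDa, infectious particles included. Millions of genomes therefore become hundreds of thousands. Because mortality plateaus at high doses, both injections can kill equally without any soluble factor.

Calculate D, then compare survival after injecting 500 kDa permeate, feed or seawater. Evidence for that cutoff is limited, so check casualties for infection and tighten it if necessary. Fund the search only if harm persists without detectable infectivity.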